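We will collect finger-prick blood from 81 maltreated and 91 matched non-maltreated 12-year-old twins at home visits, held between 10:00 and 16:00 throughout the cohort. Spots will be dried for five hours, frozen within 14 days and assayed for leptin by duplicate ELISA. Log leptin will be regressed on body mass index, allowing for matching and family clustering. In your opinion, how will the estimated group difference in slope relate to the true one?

My first thought is about the clock, because leptin has a daily rhythm and the visits span six hours. However, leptin peaks at night and is fairly flat and low from late morning to mid-afternoon, so I would expect variation within this window of roughly 10 to 20%. That is small beside the several-fold range between lean and heavy 12-year-olds.

Then I ask what timing would have to do to alter a difference in slopes. A roughly proportional effect becomes an additive shift on the log scale, so even if one group were visited consistently earlier, it would mainly move that group's intercept. To bias the comparison, visit time would have to track body mass index differently in the two groups, or the rhythm would have to depend on adiposity differently between them, and strongly so. Nothing in a common visiting schedule suggests the first, and a shallow daytime trough leaves little room for the second.

I also wonder about the dried spots, since incomplete extraction, haematocrit and the wait before freezing could all affect recovery. Leptin is reasonably stable once dried, though, and the same logic applies: a common fractional loss leaves the log slope unchanged, while variable loss adds scatter. Random error in the outcome widens the interval without flattening the slope. A pile-up of lean children at the assay's detection limit could flatten it, but I have no reason to expect that with an ELISA suited to blood spots, and it would be obvious in the readings.

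So I expect the estimated group difference in slope to be approximately unbiased for the true one, with no material inflation or attenuation from this collection scheme. Timing and handling will cost a little precision, and with 172 children clustered in families the interaction may have a fairly wide interval. I would proceed as planned.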